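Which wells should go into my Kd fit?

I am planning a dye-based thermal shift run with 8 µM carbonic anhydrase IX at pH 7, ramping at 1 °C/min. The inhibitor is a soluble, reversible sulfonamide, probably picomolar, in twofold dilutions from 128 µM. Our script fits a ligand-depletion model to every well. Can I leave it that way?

Only if Tm keeps rising as predicted. Some such inhibitors level off at 1:1, and including the flat stretch makes them look too weak. If yours does, pin the model to the 0 and 8 µM wells for a tentative Kd, leaving higher concentrations unfitted.

Next, lower the pH to around 5, so that a complete titration follows the model using its own ligand-free Tm. For each pH, calculate intrinsic Kd = observed Kd × fraction of sulfonamide deprotonated × fraction of zinc-bound water protonated. Report the pinned value if these match within roughly twofold. Otherwise, use an independent assay.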